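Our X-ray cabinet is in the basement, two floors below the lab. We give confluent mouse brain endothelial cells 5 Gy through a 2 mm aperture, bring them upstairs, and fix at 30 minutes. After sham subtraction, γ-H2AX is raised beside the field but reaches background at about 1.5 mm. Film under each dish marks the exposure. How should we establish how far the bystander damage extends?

First, repeat the exposure with dishes that stay warm and untouched in the cabinet until you fix them there, without any earlier medium change. The trip upstairs may have shortened your profile. Although sloshing might seem to spread a signal farther, these cells appear to pass it on by releasing fresh messengers, and mixing probably sweeps those into the bulk medium. Sham subtraction misses the loss because shams never had the signal.

Run carried dishes too, with the same fixation time and separate shams for each handling condition. Draw the field edge at two thirds of maximum film intensity. For each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage. Report how far the stationary excess remains distinguishable from zero.

Then subtract the carried excess from the stationary excess over a preselected band, such as 1.5–3 mm. Support for the movement effect is narrow, so this checks whether it matters in your setup. Meanwhile, describe 1.5 mm as a probable underestimate of the undisturbed reach.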